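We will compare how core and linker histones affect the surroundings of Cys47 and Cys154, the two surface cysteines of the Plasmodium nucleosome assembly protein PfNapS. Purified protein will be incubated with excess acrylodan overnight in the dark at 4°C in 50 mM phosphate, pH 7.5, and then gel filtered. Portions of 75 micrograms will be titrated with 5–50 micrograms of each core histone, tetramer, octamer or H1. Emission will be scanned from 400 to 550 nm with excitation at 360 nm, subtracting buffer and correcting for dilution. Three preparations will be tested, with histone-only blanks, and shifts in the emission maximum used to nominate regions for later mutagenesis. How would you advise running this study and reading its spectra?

I start with what acrylodan reports: its emission moves to shorter wavelengths in less polar or more rigid surroundings, and to longer wavelengths with greater water exposure. Either contact or a conformational change can cause a shift. With both cysteines labelled, I get a summed spectrum, so I cannot say which responded. That limits the resolution, but it still lets me nominate both neighbourhoods for mutagenesis.

Could the dye block H1 binding? It would have to occupy a critical contact or disturb the fold. Acrylodan is small and uncharged, while histone chaperones generally bind through broad, substantially electrostatic surfaces, so I think serious interference is unlikely. Blocked binding would also tend to give little response, rather than a dose-dependent, saturating shift. I would pursue this with a pull-down of labelled and unlabelled protein only if H1 gave no signal.

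I also wonder whether equal masses make a fair comparison. Roughly, 75 micrograms of PfNapS is 1.2 nanomoles of dimer, while 50 micrograms supplies 4 nanomoles of a core histone, 2.3 of H1 and 0.5 of octamer. Those differences can affect shift sizes, so I would plot molar ratios and not assume saturation. Octamer also dissociates at this ionic strength, so I would treat it as a mixture of H2A–H2B dimers and H3–H4 tetramers.

I would run the study essentially as planned, measuring dye incorporation, matching salt across additions and subtracting the histone blanks. I would read a progressive blue shift as shielding of one or both probes, a red shift as increased exposure, and no shift as uninformative about binding. Different responses to H1 and core histones would support different binding modes or induced conformations. I would then mutate around both cysteines, using singly labelled Cys47 and Cys154 variants to assign the shifts and binding assays to test for actual contacts.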